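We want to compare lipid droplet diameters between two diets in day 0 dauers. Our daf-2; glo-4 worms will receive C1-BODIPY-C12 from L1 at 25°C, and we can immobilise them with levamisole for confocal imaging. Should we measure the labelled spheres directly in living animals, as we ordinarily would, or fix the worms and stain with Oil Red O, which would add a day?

Most people would object that dauers don't eat, but yours get their dye from L1, while they are still feeding.

A subtler issue is that one label is being trusted to identify one structure. When two compartments accept a label, their relative brightness can change with the animal's state, and one gets mistaken for the other. This dye shows mainly gut granules in late non-dauer larvae but mainly droplets in new daf-2 dauers, so a rule carried between stages misnames most of the signal.

That confusion needs both organelles to be present. Your strain carries glo-4, which removes gut granules, so the competing compartment is missing on both diets.

Use the live method. Image both groups about 48 hours after the temperature shift, with the same settings, and measure the spheres, including the brightest, as labelled lipid droplets. There is no need to spend a day on fixation.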